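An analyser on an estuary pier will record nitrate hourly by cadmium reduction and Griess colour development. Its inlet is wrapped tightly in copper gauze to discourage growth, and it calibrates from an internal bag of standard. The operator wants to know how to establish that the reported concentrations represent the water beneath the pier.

Most people would first run clean standards. However, blank-corrected absorbance is A = kfC, where k is sensitivity, C is concentration and f is the fraction of diazonium intermediate surviving. Standards have f ≈ 1, so the analyser reports A/k = fC.

Estuarine thiols and chloride apparently stabilise leached Cu(I), which destroys that intermediate. Thus f can fall to roughly 0.1–0.8, whatever the column tolerates.

An all-plastic inlet gives C, so measure identical fresh site water through both inlets: percentage bias = 100 × (gauze/plastic − 1). Because f varies with salinity, no fixed correction works. Replace the gauze with plastic.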